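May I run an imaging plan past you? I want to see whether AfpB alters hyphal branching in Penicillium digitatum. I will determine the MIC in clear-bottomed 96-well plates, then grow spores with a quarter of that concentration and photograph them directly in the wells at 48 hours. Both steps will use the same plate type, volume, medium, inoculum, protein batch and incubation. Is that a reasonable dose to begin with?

Yes, it is. A plate MIC can mislead when the dose is carried into shaken flasks, where AfpB added at inoculation stops at least one P. digitatum strain at a small fraction of that value. Your imaging cultures will grow under the very conditions that define your MIC, so the number applies directly and a flask pilot would add nothing.

Set up replicate treated and untreated wells, photograph them at 48 hours, and count branches per unit of hyphal length. Go ahead with a quarter of your measured MIC.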